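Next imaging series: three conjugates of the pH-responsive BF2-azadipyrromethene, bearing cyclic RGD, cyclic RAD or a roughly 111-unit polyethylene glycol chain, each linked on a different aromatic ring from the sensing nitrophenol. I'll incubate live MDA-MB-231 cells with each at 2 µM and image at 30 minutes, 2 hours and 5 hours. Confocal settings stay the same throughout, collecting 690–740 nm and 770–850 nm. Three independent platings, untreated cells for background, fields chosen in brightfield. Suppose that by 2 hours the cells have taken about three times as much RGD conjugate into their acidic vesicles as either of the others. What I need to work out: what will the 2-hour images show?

Your signal depends on how much dye is present, what fraction is protonated and how brightly each form emits. The first concern is therefore that the attachments might change the dye's response. All three share the same fluorophore and are linked away from the nitrophenol, so their spectra and pKa values should be similar. PEG could alter aggregation or membrane association, and crowding could quench some RGD conjugate, but cancelling the uptake advantage would take a threefold loss in brightness per molecule. A modest effect is more likely, especially between the nearly identical RGD and RAD conjugates.

The conjugates could also reach vesicles of different acidity, shifting signal between channels. That may move the ratio away from exactly three, but all are in acidic vesicles by your premise, and collecting both bands would reveal a substantial shift.

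Dye in the medium or bound to the cell surface could also be mistaken for uptake. At neutral pH, however, it is mainly phenolate and contributes at 770–850 nm, as haze or a cell outline. It should not produce bright intracellular puncta at 690–740 nm, and your untreated cells cover the slight autofluorescence there. Without an uptake advantage, you would see comparable vesicle signal with all three, even if RGD outlined the cells more strongly.

At 2 hours, expect clearly brighter, and probably more readily visible, intracellular puncta with RGD, with roughly three times the background-subtracted vesicular signal per cell at 690–740 nm, provided the detector is not saturated. RAD and PEG should show similar, fainter puncta. The vesicles should also emit at 770–850 nm to the extent that their dye remains phenolate, again most strongly with RGD, although surface and medium signal will make that comparison less clean.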